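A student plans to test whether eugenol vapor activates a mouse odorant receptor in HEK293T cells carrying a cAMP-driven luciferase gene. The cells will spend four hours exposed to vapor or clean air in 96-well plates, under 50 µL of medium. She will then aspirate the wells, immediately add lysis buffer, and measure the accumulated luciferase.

**1. When does removing medium weaken an odorant response?**

It does so when cells remain under a thin layer during a live vapor assay. With GloSensor, 20 µL yields roughly a third of the peak seen at 50 µL.

**2. Does her aspiration create that problem?**

No. It comes just before lysis, when the cells have already responded at full volume and made their luciferase.

**3. How should she proceed?**

She should aspirate and lyse as planned, and then compare the eugenol wells with the clean-air wells.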